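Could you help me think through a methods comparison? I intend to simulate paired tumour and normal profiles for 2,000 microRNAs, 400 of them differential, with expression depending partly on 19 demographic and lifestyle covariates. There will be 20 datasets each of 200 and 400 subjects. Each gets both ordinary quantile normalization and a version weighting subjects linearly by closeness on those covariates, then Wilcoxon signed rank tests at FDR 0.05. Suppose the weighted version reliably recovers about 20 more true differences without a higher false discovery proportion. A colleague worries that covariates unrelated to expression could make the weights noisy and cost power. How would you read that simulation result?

Your colleague's mechanism is possible: irrelevant covariates blur the distances, so each subject's reference distribution draws on less suitable neighbours. But linear weights spread over 200 or 400 subjects should still average many profiles, so uninformative weights would mostly pull the method back towards ordinary quantile normalization. Here, expression does depend on the covariates, and any cost of noisy weights is already included in your net gain.

I would also ask whether normalization error cancels within pairs. With 20% of microRNAs differential, tumour and normal distributions can differ, and forcing them together can shift null microRNAs in a direction the signed rank test detects. However, both methods see identical data, and you know the truth. If weighting were simply adding such shifts or making the test more liberal, you would expect a higher false discovery proportion, which you don't see. Do report both proportions against 0.05, since they could be equal yet inflated.

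I would read this as a real, modest power gain of about five percentage points (20 of 400) under your simulated conditions. The worry doesn't undermine that result. It concerns data where the covariates are uninformative, and you would only need such a scenario to claim that weighting is harmless there too.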